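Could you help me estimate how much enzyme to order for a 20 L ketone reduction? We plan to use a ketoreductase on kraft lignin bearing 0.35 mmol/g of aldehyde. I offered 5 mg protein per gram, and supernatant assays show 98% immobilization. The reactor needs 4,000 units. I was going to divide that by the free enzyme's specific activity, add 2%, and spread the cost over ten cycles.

That order could be far too small. Lignin can capture nearly all of an enzyme while leaving very little active. Your low aldehyde density may make this much worse, probably by leaving hydrophobic backbone exposed. Settle the surface before buying.

1. Prepare carrier with about 1.5 mmol/g of aldehyde. This is the priority, since it could cut your order tenfold or more. Compare it with your present material and, if possible, one near 1.9 mmol/g, keeping loading and contact time equal. Support for the trend is limited, and no optimum is established.

2. Treat a portion with sodium borohydride and wash it before offering enzyme. Substantial uptake reveals noncovalent adsorption.

3. Assay the washed solids and rank them by units per gram. Calculate yield as (offered activity − supernatant activity) / offered activity, and recovery as bound specific activity / free specific activity.

4. If yield and control uptake are high but recovery is poor, mask the lignin. Incubate the aldehyde carrier overnight in 10 mg/mL polyethyleneimine at pH 10, reduce with borohydride, and wash. Bind enzyme for one hour in 10 mM phosphate at pH 8. This attachment is ionic. If you need it covalent, graft glucosamine and oxidize with periodate instead. Reassay either product.

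5. Wash a sample of the ionic preparation with 3 M sodium chloride, then ethanol, and run both washes on a gel. Protein released only by ethanol indicates remaining hydrophobic contacts.

6. Measure activity over repeated reactions before budgeting for ten cycles.

7. Divide 4,000 units by the best solid's units per gram, measured under process conditions, to get grams of catalyst. Multiply by 5 mg/g for the enzyme order, then allow for losses during reuse.

Expect to recover under a fifth of the free activity. If even coated lignin gives only around 1%, price another support.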